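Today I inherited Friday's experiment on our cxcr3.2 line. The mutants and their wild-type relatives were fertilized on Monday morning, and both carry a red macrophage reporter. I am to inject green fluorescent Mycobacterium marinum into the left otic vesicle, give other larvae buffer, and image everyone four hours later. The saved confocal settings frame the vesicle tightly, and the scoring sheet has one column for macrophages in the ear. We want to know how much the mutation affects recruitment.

Monday to Friday makes these larvae four days old, which changes where I need to look. On Thursday, at three days, I could have relied on cells entering the vesicle. A day later they go in less readily and congregate outside it. Both genotypes could then score low, masking a real difference.

If the microscope is free on Thursday, I will move the injections and keep the sheet. Otherwise, I must zoom out, since I cannot recover cells I never imaged.

For Friday, I need a margin around the ear, and there is no validated width to borrow. I will use spare infected and buffer-injected wild types to plot macrophage density outward from the wall, then fix the margin where the curves join. The sheet gets columns for interior, margin and total. Each genotype's response will be its average infected total minus its average buffer total.

Because the evidence for this behavior is only qualitative, I will also film a few ears and see whether slightly different margins change my answer.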